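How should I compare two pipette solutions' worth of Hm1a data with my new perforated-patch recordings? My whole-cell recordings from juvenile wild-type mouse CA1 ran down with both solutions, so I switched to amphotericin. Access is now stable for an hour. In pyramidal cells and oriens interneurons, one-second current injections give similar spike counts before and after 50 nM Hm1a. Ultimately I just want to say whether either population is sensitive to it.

Change the stimulus before comparing anything. Perforated patch preserves the cytoplasm, but you are still injecting current at the soma, which probably bypasses dendritic amplification. Long-step counts can therefore stay flat in responsive cells.

Place a stimulating electrode on the Schaffer collaterals, omit synaptic blockers, and keep the cell near −60 mV with no more than 50 pA. Find a strength that produces four to six spikes from ten shocks at 1 Hz. **Keep exactly that strength when you add Hm1a**, and measure the change in spike probability. With the cell balanced at threshold, a small boost converts many failures.

Expect an increase in your pyramidal cells as well as your interneurons, even though inhibition is working. Afterward, find the strength that restores 50% firing and divide it by the original. A value below one supports increased excitability.

These expectations come from whole-cell work, so check them in your configuration against equally long vehicle runs. Track the fiber volley and field EPSP slope too, and use ten-trial estimates only for group comparisons.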